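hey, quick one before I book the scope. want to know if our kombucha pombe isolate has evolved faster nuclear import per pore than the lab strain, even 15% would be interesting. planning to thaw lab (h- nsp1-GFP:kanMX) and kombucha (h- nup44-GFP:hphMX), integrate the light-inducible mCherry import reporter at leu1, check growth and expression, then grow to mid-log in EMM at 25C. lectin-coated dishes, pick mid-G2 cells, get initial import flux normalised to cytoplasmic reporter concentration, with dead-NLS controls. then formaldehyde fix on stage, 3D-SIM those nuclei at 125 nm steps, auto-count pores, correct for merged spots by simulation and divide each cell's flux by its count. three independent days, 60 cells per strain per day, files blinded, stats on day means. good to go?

We're looking for 15% in a ratio, so let's see what could move either half by that much. A mid-G2 pombe nucleus has roughly 120 pores on about 20 square micrometres of envelope. Missing just 15 or so more pores in one strain would create the whole effect.

Those numbers put pores roughly 400 nm apart, against SIM resolution of about 120 nm laterally and 300 nm axially. Some neighbours will merge, but 125 nm steps sample adequately and the simulation addresses merging. Pore assembly adds perhaps one pore every minute or two, so prompt fixation leaves little time for the count to drift. Reporter depletion and expression differences also look manageable, since we take initial flux, normalise to cytoplasmic concentration and have dead-NLS controls.

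Shared counting errors would largely cancel, but our strains carry different pore labels. Nsp1 sits in both the central channel and the cytoplasmic complex, at roughly 48 copies per pore if we borrow budding yeast proportions, while Nup44 sits in the channel at roughly 32. The kombucha pores could therefore be about a third dimmer. After fixation and bleaching through a SIM stack, more could fall below the detection threshold, and a correction for merged spots won't recover those. We would divide by too few pores and see faster import in the kombucha isolate, exactly the result we're hoping for.

The tags could also affect the numerator. Both proteins help build the transport channel, and attaching dozens of GFPs at different positions could plausibly shift import by 15% without changing growth. Matching brightness in software would leave that possibility open, and every experimental day would repeat the same bias because tag and strain always travel together.

I'm confident this design risks mistaking a tag effect for evolution, though the size of the bias is uncertain. Before booking, make one change: give both backgrounds the same endogenous pore tag, with identical linker and marker, in place of the mismatched pair.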